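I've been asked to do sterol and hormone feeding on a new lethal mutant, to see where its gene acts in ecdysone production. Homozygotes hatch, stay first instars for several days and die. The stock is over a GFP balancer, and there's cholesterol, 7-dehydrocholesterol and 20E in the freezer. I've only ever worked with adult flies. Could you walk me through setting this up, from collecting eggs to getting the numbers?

Feed GFP-negative hatchlings supplemented yeast paste and score the furthest stage they reach. Allow about two weeks per run.

- Cage 100 to 200 adults on yeasted apple juice agar at 25°C. After two days, collect eggs for four hours.
- Make four pastes, each with 50 mg dry yeast, 90 µl water and 10 µl ethanol containing nothing, 0.5 mg cholesterol, 0.5 mg 7-dehydrocholesterol or 50 µg 20E. Warm the sterols to disperse them. Keep 7-dehydrocholesterol dark and make it fresh, since it oxidizes.
- About 24 hours after laying, pick GFP-negative larvae under a fluorescence scope with a wet brush. Put 20 on each agar plate with paste, with three plates per treatment from separate collections. Run GFP-positive siblings as toxicity controls.
- Keep plates humid, replace paste daily, and record stage, deaths and missing larvae. Stage by mouth hooks and spiracles, since size misleads. Second instars have clubbed anterior spiracles and third instars have branched ones.
- Report the percentage of starting larvae reaching each stage, treating plates as replicates. Compare each sterol with 20E at third instar. Small, stalled second instars don't locate the defect, because extra sterol can push a weakened pathway through one molt.

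Near-normal development on cholesterol suggests a supply defect. Full rescue by 7-dehydrocholesterol but not cholesterol suggests the Neverland step, and by 20E alone a later step or reduced activity across the pathway. Constant 20E often gives only a molt or two. If it gives few third instars, try four-hour 20E pulses before judging the sterols or suspecting hormone response. Recheck survivors for GFP, because stray heterozygotes look like perfect rescue.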